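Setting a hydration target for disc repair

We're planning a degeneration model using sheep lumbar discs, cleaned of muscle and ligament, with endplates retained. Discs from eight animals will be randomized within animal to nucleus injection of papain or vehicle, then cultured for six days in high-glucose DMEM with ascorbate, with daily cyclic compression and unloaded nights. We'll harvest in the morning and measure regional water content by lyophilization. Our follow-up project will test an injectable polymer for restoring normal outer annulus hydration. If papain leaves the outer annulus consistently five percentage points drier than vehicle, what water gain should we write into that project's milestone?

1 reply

Five points would be the right gain if the vehicle discs still had normal outer annulus hydration on day six, so it's worth following what happens to them along the way.

The vehicle injection makes a needle track and adds fluid, but a small volume placed in the nucleus is unlikely to shift the outer annulus much after six days of loading. Morning harvest catches the discs at their most recovered, although daily fluid exchange should affect the nucleus and inner annulus more. Ascorbate supports collagen synthesis, but six days of new matrix is negligible against the existing dry mass. None of those would make me change the number.

The bath could. You have removed the surrounding tissue and left the annulus surface exposed to DMEM, which it can freely imbibe. Retained endplates and axial compression restrain swelling of the disc as a whole, but do much less to stop trimmed outer lamellae taking up water, especially overnight. Your vehicle discs therefore risk being several points wetter than native tissue in precisely the region you care about, though findings on this are mixed across labs. Randomizing within animal won't reveal that, because both arms sit in the same medium.

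Papain, by degrading proteoglycan, might then simply reduce the swelling caused by culture. Purely as an illustration, if fresh tissue were 60 percent water, vehicle 66 and papain 61, you would have your consistent five point difference with no dehydration to repair. A polymer meeting that milestone would be making the annulus abnormally wet.

I would write the milestone as a return to the fresh tissue range and leave the numerical gain unset for now. Reserve one disc per sheep, balancing lumbar levels, and sample the same region at dissection without soaking or rinsing it. The required gain is that fresh value minus the papain value, and if it is zero or negative, this model offers no deficit to restore. I think some control swelling is likely, but can't predict its size.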